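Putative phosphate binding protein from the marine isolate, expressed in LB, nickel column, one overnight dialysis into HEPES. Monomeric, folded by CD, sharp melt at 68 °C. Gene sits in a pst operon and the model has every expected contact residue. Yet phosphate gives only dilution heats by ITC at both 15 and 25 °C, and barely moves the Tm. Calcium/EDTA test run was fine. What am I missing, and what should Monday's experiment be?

Your protein is probably already full of phosphate. These proteins pick it up during expression, and one dialysis can fail because released phosphate rebinds. That would explain both the silent ITC and the unmoved Tm.

On Monday, start dialysing half through about four well-stirred buffer changes. Unfold some of the rest on nickel resin in 6 M guanidinium chloride, wash extensively, refold by stepping down the denaturant, and elute. Use plasticware and phosphate-free reagents. After gel filtration, check both samples for a lower Tm that phosphate restores, then repeat ITC with about 10 µM protein and 100 µM phosphate. An n well below one suggests leftover phosphate or inactive protein.

Alongside, heat-denature 50 µM untreated protein, spin, and assay the supernatant with malachite green against a dialysis buffer blank. Roughly one phosphate per protein confirms it.

If both treatments fail, try prolonged dialysis against anion exchange resin. If the protein proves empty and still ignores phosphate, screen phosphite and phosphonates, and try seawater salt levels.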